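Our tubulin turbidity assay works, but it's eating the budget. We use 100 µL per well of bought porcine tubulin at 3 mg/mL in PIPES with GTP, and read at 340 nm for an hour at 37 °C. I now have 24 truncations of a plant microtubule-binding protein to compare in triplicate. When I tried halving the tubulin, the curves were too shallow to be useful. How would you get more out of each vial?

Cut the volume and keep the concentration. Only tubulin above the critical concentration polymerizes, which is why halving it cost so much signal. Assuming you use standard 96-well plates, half-area plates give about the same path length with 50 µL, and clear 384-well plates do so with 25 to 30 µL. At 30 µL, your 72 wells need about 6.5 mg instead of 22 mg, before controls and pipetting losses.

If your buffer has no glycerol, adding 10% should let you drop to about 2 mg/mL. Pilot that with tubulin alone and your full-length protein, because easier nucleation can mask differences between constructs. Small wells are sensitive to bubbles and temperature, so reverse pipette from a cold plate into a prewarmed one with a multichannel, avoid the edges, and match the storage buffer across wells. Snap-freeze reconstituted tubulin in single-run aliquots.

You could also screen all 24 once and replicate only the informative truncations. If the real question is which ones bind, co-sedimentation with taxol-stabilized microtubules takes only about 10 µg per reaction (50 µL at 2 µM). Either way, pellet a few finished turbidity reactions while warm, since bundling can raise the signal without adding polymer.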